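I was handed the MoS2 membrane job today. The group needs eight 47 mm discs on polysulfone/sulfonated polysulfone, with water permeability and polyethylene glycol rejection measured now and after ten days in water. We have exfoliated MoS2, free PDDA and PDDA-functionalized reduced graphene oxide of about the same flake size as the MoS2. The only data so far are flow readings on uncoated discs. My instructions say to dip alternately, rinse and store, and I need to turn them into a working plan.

These coatings would reach the storage jar without ever having dried. My instinct is to leave them wet to protect the pores, but charge attraction alone may not anchor them, and I could find my MoS2 floating by day ten.

I will therefore put the discs in a 60 °C oven for 10 minutes after the last rinse, then immerse them. I need a timer, since a dehydrated support loses its permeability.

I will use the graphene-based polycation because it limits restacking better than free PDDA. Nine bilayers should do, with 15 minutes per layer at 0.5 g/L and pH 7, and a rinse after each. I expect the oven to cost around a fifth of the flow.

The evidence for adhesion is just visual, so I will soak spare dried and undried pieces and watch for peeling. I will also calculate volume/(area × time × pressure) for coated and bare pieces under both treatments. Loss beyond the bare support's would suggest restacking. Unchanged steady-state rejection on day ten will be my test of integrity.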